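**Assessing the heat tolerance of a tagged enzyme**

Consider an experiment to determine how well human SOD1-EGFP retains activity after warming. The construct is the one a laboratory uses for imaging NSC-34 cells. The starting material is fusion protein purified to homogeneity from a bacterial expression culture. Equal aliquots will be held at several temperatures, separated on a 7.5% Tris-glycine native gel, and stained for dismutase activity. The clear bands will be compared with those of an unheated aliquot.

The suitability of a tag for an activity gel depends on what else enters the lane. When soluble NSC-34 lysate is run on this gel system, endogenous mouse SOD1 migrates too near human SOD1-EGFP for accurate densitometry. Since each enzyme clears the stain, some activity assigned to the fusion can belong to the host. Work with those lysates calls for SOD1-tdTomato.

Here the sample is purified fusion protein. It contains no host SOD1, so there is no second enzyme whose clearing could enter the measurement. The use of the same construct in mouse cells for other purposes has no bearing on this gel.

The ordinary procedure therefore applies. Use a dilution series of unheated protein to select a load at which clearing responds proportionally to the amount of enzyme. Load the same amount from every treatment, run the samples together, and stain. Subtract local background from each band, then divide its clearing by that of the unheated reference. Keep the EGFP fusion, and plot the fraction of activity remaining against temperature.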